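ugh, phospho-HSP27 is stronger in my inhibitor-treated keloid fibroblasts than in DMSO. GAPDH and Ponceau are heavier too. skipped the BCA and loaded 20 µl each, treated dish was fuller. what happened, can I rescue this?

You most likely just loaded more protein. The fuller dish gave a more concentrated lysate, which is why GAPDH and Ponceau rose too. This blot can't yet tell you whether the inhibitor worked, but it is rescuable if you have lysate left.

1. Run the BCA and reload equal amounts, around 10 to 20 µg. If the samples are already in reducing Laemmli buffer, use an assay compatible with both detergent and reductant, or adjust volumes from the whole-lane Ponceau signals.

2. Probe for phospho-HSP27 and total HSP27, ideally on duplicate gels, and compare the ratios, since HSP27 abundance can change too.

3. If there's no lysate left, divide the phospho signal by whole-lane Ponceau using an unsaturated exposure. Treat that as a rough guide, and avoid relying on GAPDH, which saturates easily.

A working p38 inhibitor usually lowers the ratio clearly. If it stays level or higher after correction, loading wasn't the whole story. Repeat with a fresh aliquot, pretreating for an hour, and include 30 minutes of anisomycin or sorbitol with and without drug to give yourself a strong signal to block. If the basal band still persists, another kinase may be maintaining it, so check whether the drug removes the upper, activated band on a total MK2 blot before raising the dose.

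Next time, harvest both dishes at similar confluence, seeding the treated one lighter if necessary, because density itself can alter stress signalling.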